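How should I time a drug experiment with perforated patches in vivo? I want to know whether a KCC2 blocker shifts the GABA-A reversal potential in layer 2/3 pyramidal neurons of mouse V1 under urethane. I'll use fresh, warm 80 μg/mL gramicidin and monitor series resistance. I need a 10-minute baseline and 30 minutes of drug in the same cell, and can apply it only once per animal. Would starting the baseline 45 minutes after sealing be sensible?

A fixed 45-minute wait is slice practice, and here it spends time you need for the drug. With your mix, successful patches on these cells reach about 50 MΩ within 10 minutes of sealing. Seals still over 100 MΩ then seem not to become usable, though some may just be abandoned too early. Replace those at 10 minutes, before any drug goes on. For the rest, start the baseline once resistance has steadied under 100 MΩ, and apply the blocker when that baseline is complete.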